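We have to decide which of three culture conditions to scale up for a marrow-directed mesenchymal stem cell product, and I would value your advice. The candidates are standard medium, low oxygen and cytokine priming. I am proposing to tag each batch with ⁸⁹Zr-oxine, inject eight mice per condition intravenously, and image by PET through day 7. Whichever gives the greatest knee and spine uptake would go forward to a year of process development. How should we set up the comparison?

Ranking batches by raw skeletal uptake is the standard move, but it rewards loss of label as well as homing. Within days, ⁸⁹Zr shed by the cells produces strong knee and spine signal, so the batch that holds its label worst could win.

Put the main group for every condition on deferoxamine for the whole week. Use intramuscular doses of 50 mg/kg, the first 30 minutes before cell injection and then three per day. Nearly all the spurious uptake is gone by about the third day, so compare batches from then onward. Keep some mice from each condition off the drug to show how much it removes.

Nobody has established that a week of exposure leaves the cells unaffected. Before the animal work, incubate each labeled batch for seven days with and without chelator, and measure survival and the split of activity between cells and medium. Try reducing the exposure if survival or retention worsens.

At the end, count marrow apart from bone and measure donor DNA by qPCR. Scale up the condition that leads under chelation, letting the donor cell counts decide if the rankings differ.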